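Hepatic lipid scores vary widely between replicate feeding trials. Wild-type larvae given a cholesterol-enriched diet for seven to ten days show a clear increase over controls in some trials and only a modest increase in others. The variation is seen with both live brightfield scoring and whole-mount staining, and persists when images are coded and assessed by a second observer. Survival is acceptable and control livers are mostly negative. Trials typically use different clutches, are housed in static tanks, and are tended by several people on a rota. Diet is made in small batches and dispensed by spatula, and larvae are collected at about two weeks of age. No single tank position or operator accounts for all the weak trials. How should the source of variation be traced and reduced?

Check time since the last meal first, as it easily drifts on a rota. In cholesterol-fed zebrafish larvae, fatty liver is variable soon after feeding and becomes stronger and more consistent over two days without food. Feed from 5 to 13 dpf, then fast in clean water for 48 hours, since 24 can miss responders. This also fixes the duration: seven versus ten days is a large difference in exposure. Stocks vary, so image some larvae at 0, 24 and 48 hours and check that equally fasted controls stay clear.

The other likely source is how much food each larva gets, since spatula portions and stocking density can vary with every operator. Use preweighed portions, fix the number of larvae and water volume, and standardise daily cleaning, because fouled water suppresses feeding.

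Diet preparation comes next, as cholesterol can distribute unevenly or oxidise. Make one large batch, sieve it and freeze aliquots. Clutch differences are the other main candidate, best handled by splitting every clutch across both diets.

To trace the cause, first plot past results against time since the last meal, feeding duration, density, diet batch and body length, if recorded. Smaller larvae in weak trials point to intake. If variation persists with the timing fixed, split three clutches between a full and a half ration of one diet batch, with duplicate tanks and plain-food controls, treating the tank as the replicate. A ration effect implicates dispensing, while consistent differences between clutches implicate parentage. If neither appears, compare diet batches on one clutch and assay their cholesterol content.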